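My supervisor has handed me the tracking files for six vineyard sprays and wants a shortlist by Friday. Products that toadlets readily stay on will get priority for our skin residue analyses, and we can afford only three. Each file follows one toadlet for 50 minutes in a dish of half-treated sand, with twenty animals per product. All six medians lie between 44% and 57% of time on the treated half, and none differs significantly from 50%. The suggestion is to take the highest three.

A toadlet's position soon after release can say little about where it will spend the day. Some animals have not moved yet, and avoidance may appear only once they choose somewhere to rest. Any of these six sprays could therefore be strongly avoided, whatever its 50-minute confidence interval says, and the ranking could change completely.

On Friday I will report that no avoidance was detected within 50 minutes and that these tests are too short to support a shortlist. Extra animals or frames would only describe the same window more precisely.

I will rerun all six for 24 hours, with infrared at night, scoring every quarter of an hour. Leaving out the boundary strip, each toadlet's occupancy will be 100 × treated scores / (treated scores + clean scores). I will use Wilcoxon signed-rank tests against 50% and control the false discovery rate across sprays.

The minimum adequate duration is unknown, so I will confirm that animals crossed sides and cumulative occupancy settled. Then I can shortlist using the full-day estimates and their uncertainty.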